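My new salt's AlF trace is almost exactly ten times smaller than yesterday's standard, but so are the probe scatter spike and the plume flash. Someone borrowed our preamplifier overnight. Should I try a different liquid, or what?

Keep the liquid and check the preamplifier, which has probably come back with its gain one decade lower. Probe scatter and plume flash don't depend on the salt's chemistry, so all three shrinking together points to the detection chain.

Compare the gain, input impedance, termination and filter settings with yesterday's, and check that it is powered, actually in line and free of any added attenuator. If those look right, feed it a known pulse and confirm the photomultiplier voltage.

Then rerun the standard and the salt back to back, rather than just multiplying by ten, because bandwidth can change with gain. Your new salt is probably about as good as the standard. Photograph the settings before the next loan.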